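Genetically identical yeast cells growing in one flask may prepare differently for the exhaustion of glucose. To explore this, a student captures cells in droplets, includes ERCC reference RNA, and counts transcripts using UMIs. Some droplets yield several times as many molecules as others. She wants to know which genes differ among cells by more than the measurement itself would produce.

Suppose a gene makes up the same fraction p of every cell's mRNA. If molecules are captured independently with low probability, and UMIs collapse amplification copies, its count k_i is approximately Poisson(N_i p). Here N_i is the total of yeast counts only.

The fraction X_i = k_i/N_i then has variance p/N_i, so each term N_i(X_i − p)² has expectation p. Estimating p by M = Σk_i/ΣN_i uses one degree of freedom among n cells. Consequently,

V = ΣN_i(X_i − M)²/(n − 1)

also has expectation p. The technical baseline is therefore **V = M**, with nothing left to fit. Rank genes by V/M, and use repeated Poisson(N_iM) draws to set a threshold controlling the false discovery rate.

Ignoring depth instead gives variance μ + φμ² at mean count μ, with φ = var(N)/mean(N)². A fitted curve mistakes this for extra noise and absorbs biological differences as well. ERCCs offer no remedy: they can scatter well beyond endogenous transcripts, for unknown reasons, and must be excluded.

Independent capture is an assumption with mixed experimental support. Test it on droplets of uniform yeast RNA, where nearly all genes should give V/M close to one, although this cannot assess lysis.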